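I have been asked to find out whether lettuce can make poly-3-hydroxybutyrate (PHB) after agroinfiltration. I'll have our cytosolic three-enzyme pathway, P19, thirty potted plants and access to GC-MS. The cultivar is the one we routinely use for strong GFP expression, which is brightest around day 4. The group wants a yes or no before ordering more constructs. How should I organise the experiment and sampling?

Most people would worry about getting genes into lettuce, but our routine GFP expression in this cultivar covers that.

What bothers me is giving a final verdict on an unfamiliar process when my only clock comes from a fast one. Anything with a long lag reads as zero if I stop too soon. I remember that a TANGO2-family protein can need hours with oxidised heme before the absorbance peak of binding appears, so a quick scan labels it a nonbinder.

Sampling at peak GFP could be my quick scan, and I might dismiss lettuce while polymer was still on its way.

In Nicotiana benthamiana, cytosolic PHB can be undetectable on days 3–5 despite peak reporter expression, probably because it accumulates slowly. It is quantifiable on day 13 after a second infiltration on day 5. For lettuce that is only grounds for suspicion, so I need a time course. I'll mark the areas, re-infiltrate on day 5 with fresh cultures, and freeze 100 mg samples on days 5, 9 and 13, with identically treated pathway-free controls. N. benthamiana on the same schedule will be my positive control. If lettuce lags too, later samples should reveal polymer that the first ones lack. I'll keep spare plants beyond day 13 before reporting a no.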